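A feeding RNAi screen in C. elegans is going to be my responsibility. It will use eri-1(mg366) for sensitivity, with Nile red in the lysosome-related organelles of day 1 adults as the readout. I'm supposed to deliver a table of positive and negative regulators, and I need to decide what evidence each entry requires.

The natural first move is to label genes by their eri-1 direction and assume wild type would give a fainter version. That often holds, but some hits reverse, and the reason is still unclear. I'll therefore retest hits in N2, with four biological replicates against its own vector control. Sign changes get rechecked in both strains together, using identical cultures and matched stages. Wherever healthy animals keep disagreeing, my table will show both directions, and I'll withhold the label until a mutant or rescue settles it.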